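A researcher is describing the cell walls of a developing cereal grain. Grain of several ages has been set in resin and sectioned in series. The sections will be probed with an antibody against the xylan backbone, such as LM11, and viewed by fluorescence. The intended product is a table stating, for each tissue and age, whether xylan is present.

Treat sections with urea and then alkali before entering any tissue as negative.

**1. Why is arabinofuranosidase insufficient?**

Neighboring tissues conceal xylan differently. Once oat endosperm has differentiated, removing arabinose enhances the aleurone but barely affects the next three or four layers. NaOH makes them label strongly, most likely by deacetylation.

**2. What is the procedure?**

Use 2 M urea for 30 minutes and wash well. Test NaOH around 0.1 M for 30–60 minutes at room temperature, stopping where harsher treatment adds no signal and sections are still sound. Restore neutrality with PBS, block in 1% BSA in PBS for 30 minutes, and leave in antibody for at least an hour before refrigerating overnight at 4 °C. Detect as usual. Signal should vanish with xylanase or with antibody premixed with wheat arabinoxylan.

**3. When is a negative still doubtful?**

Doubt it if maternal tissues are faint or chemical analysis finds substantial xylan. Support for this approach is limited to qualitative oat imaging, so compare alkali, enzyme and buffer on adjacent sections for each species and age.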